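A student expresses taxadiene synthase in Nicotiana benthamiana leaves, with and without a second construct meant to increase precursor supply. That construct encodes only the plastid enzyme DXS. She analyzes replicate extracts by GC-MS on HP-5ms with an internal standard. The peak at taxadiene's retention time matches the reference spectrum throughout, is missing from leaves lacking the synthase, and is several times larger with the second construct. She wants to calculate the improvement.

An ion's area measures taxadiene only when nothing else contributes to it.

**When does that fail in this plant?** HMG-CoA reductase (HMGR), especially when truncated, raises a nearly coeluting native compound sharing m/z 272, 257, 122 and 107. Booster-only leaves and ions 218, 203, 175 and 147 expose it.

**Does that apply here?** No. She added DXS and no HMGR, and her peak is spectrally clean and synthase-dependent.

**How should she proceed?** She should integrate normally, normalize to internal standard and leaf mass, and divide the boosted mean by the synthase-only mean.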